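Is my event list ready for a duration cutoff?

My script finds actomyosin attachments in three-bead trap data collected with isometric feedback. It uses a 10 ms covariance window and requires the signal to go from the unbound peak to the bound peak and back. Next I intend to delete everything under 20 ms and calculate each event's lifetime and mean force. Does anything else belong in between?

Yes, repair split attachments first. During feedback, covariance can spike while myosin holds on, fooling even peak-to-peak detection. Join neighboring events whenever the gap is both under 20 ms (twice your window) and free of any return of motor-bead force to its unbound baseline. If force returns, keep them separate. Only then apply your cutoff and measure. Deleting fragments instead leaves lifetimes too short and some baselines measured under load. The gap limit is a rule of thumb, so vary it, and inspect near-zero-force events, where force cannot settle the question.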